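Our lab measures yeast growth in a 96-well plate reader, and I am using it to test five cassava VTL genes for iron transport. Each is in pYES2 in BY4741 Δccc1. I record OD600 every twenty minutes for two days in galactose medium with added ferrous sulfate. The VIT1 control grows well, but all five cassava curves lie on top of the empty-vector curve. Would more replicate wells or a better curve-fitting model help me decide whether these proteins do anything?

The detail that matters is that your host is BY4741. Plant VTLs can fail to rescue Δccc1 in that background while giving visible rescue in DY150, a W303 derivative. Your reader still depends on rescued growth, just as an agar plate does. Extra wells and better fits cannot recover a benefit that the host does not display, and VIT1 may succeed where weaker activity goes unseen. Change the strain first.

1. Ask for DY150 Δccc1 and its wild-type parent. If they are unobtainable, delete CCC1 in another W303 strain and validate its iron sensitivity and rescue.
2. Introduce each cassava plasmid, empty pYES2 and VIT1 into the new mutant, and put empty pYES2 into the parent. Include a VTL already known to work if you can borrow one.
3. Run the controls through an FeSO4 series in synthetic galactose medium without uracil. The 5 mM used in agar may not suit liquid culture. Pick a dose that holds back the empty-vector mutant while the positive controls grow.
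4. Start all cultures at the same density, with and without that dose. Include cell-free blanks, since iron precipitates can raise the optical density.
5. Verify that all strains grow without the supplement. Then compare each candidate's high-iron curve with that of the empty-vector mutant, accepting a reproducible partial recovery as rescue.
6. For genes that remain negative, reduce the iron and examine protein levels and localisation. Even persistent failure leaves transport in cassava possible.

The strain advice rests on little evidence, and its mechanism is unknown. Running your existing transformants beside the new ones, each with their own controls, will show whether it holds for your genes in liquid. Meanwhile, record the five as showing no complementation in BY4741, and mark that finding inconclusive because the outcome can depend on background.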